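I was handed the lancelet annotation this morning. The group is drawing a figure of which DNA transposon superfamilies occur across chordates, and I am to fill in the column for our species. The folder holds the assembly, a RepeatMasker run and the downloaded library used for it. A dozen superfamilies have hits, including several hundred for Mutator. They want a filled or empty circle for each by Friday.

What would justify a filled circle? My instinct is to say plenty of hits, but a single misnamed consensus would give me plenty. The hits only show that our genome resembles that entry. I need evidence that the entry belongs where it was filed, especially as lancelet Mutator reports have lacked transposase support.

So I will spend most of my time on the consensuses. I'll pull those with hits, translate all six frames and profile-align the candidates to curated DDE domains in MUSCLE, looking for the catalytic triad within its conserved blocks. My references must cover diverse Mutator clades and other superfamilies, including hAT and P, and must omit the entries I am judging. A zinc finger or inverted repeats won't suffice. Noncoding families need ends and target site duplications matching a validated family.

Could I be too strict? I'll withhold some known divergent Mutator elements and see whether they pass. I'll also run tBLASTn on the assembly and test anything the library overlooked.

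The figure needs a third symbol meaning "none confirmed". Old elements can lose the domain, so an empty circle would claim too much.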